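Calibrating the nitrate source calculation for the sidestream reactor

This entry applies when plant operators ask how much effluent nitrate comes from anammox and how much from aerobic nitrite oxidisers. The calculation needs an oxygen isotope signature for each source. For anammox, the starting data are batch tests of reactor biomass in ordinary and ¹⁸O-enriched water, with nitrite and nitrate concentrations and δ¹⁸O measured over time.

1. Extend the tests to triplicates in unlabelled, +25, +55 and +110‰ water, sharing each biomass batch among levels. Middle levels reveal trends, and sharing stops batch differences from imitating them.

2. Include nitrite–water exchange as k(δwater + εeq − δnitrite), with εeq about 12‰ at 30°C. Make k the measured abiotic rate plus a fitted biological rate, because cells can greatly accelerate exchange.

3. Fit bottles individually, taking new nitrate as ⅔δnitrite + ⅓δwater − E. Labelling magnifies exchange errors, which a joint fit would fold into the source signature.

4. Plot all parameters against water δ¹⁸O, and pool only if none trends. Include the combined isotope effect E, because a precise estimate can still be biased.

5. Where values drift, refit with a series of common k values to see whether the rate alone explains it.

6. Calculate source shares from near-natural estimates, then repeat across any remaining drift and report that range. Evidence for this behaviour is thin, and unlabelled bottles may also carry bias.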